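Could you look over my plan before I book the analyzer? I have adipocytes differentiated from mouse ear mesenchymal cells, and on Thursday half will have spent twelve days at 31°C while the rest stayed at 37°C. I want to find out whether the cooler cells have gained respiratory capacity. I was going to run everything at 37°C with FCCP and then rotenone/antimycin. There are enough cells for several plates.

Cool-adapted adipocytes show their basal increase at either temperature, but their higher FCCP maximum can disappear when measured at 37°C. Book runs at both 31°C and 37°C, with both groups in each.

Allow about 90 minutes of CO2-free equilibration at the run temperature, and titrate FCCP starting from 1 µM. Deduct the rotenone/antimycin rate, express results per DNA, and compare maxima within runs. An advantage seen only at 31°C points to masking, which you should test as a culture-by-assay interaction. Support comes from one laboratory, so confirm it across your own differentiations.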